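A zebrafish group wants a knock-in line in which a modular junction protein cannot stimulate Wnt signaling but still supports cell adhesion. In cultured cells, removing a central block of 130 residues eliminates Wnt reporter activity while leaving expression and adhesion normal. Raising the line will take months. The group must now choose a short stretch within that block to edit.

**1. Why might every edit within the block fail to stop signaling?**

The signaling element could lie beside the block, intact but disabled by the large deletion. Normal expression and adhesion do not rule this out. A small edit inside the block could then leave the fish signaling normally.

**2. Which cell experiments should determine the target?**

Make adjoining deletions of 10 to 25 residues through the block and both flanks. Shorten one tagged isoform from both ends to find the smallest signaling fragment. Within each experiment, compute (mutant − empty vector)/(wild type − empty vector). Choose a required segment within that fragment. If only a flank is required and it signals without the block, target the flank.

**3. A short deletion between two domains stops signaling. What remains before editing?**

Substitute equally long scrambled or unrelated sequences, and measure signaling and adhesion separately. If signaling returns, the segment probably provides spacing, so substitutions there are unlikely to give the desired fish. If signaling stays off while adhesion persists, that replacement is a good candidate allele.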